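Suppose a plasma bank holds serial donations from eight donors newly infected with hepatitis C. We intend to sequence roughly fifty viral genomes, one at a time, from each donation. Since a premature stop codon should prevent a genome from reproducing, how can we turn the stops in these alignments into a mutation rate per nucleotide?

Stops enter an alignment when a mutation occurs and one or more copies of it are sampled. Let T be the number of possible stop-creating substitutions, summed over sequenced genomes. If each has probability μ/3, we expect E = μT/3 events, so μ = 3E/T. Substituting the number of observed stops for E assumes one copy per event.

Yet in acute hepatitis C, an identical stop can occupy several genomes across sampling dates. For n genomes and a substitution rate r, independent mutation predicts nr copies. With n in the tens and r at ordinary polymerase levels, nr is far below one. A repeat within one donor therefore probably adds just one to E.

That inference fails where r is large. APOBEC3 editing in HIV-1 cellular DNA creates matching stops independently, so collapsing them can erase over half the count. We must therefore first remove sites with editing signatures from E and T, rate them separately, and collapse their copies only given evidence of shared descent.

Reverse transcription errors still enter E, so this argument does not guarantee better accuracy. For these donors, we count each remaining stop once per donor and report 3E/T with its uncollapsed counterpart.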